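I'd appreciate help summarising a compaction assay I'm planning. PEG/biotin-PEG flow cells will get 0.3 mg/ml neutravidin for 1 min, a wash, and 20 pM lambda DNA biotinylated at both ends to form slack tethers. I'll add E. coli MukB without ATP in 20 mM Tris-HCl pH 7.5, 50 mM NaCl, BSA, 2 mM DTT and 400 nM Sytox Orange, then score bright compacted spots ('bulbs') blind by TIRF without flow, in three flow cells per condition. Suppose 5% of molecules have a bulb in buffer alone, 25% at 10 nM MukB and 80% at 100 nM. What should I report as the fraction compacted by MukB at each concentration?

Report that 25% of molecules had a bulb at 10 nM MukB and 80% at 100 nM, against 5% in buffer. The increases attributable to MukB are 20 and 75 percentage points. Expressed as a fraction of molecules that would otherwise have had no bulb, using (observed − 5)/95, MukB compacted about 21% and 79%. State which correction you use, and give molecule counts and the spread across the three flow cells.

Sytox Orange at 400 nM deserves a moment's thought, because intercalation lengthens DNA and can supercoil torsionally constrained tethers, producing bright plectonemes that resemble bulbs. However, your buffer control has the same dye and tethers, so those spots, along with chance folds in slack DNA, are already included in the 5%. They cannot explain a rise to 80% when only MukB changes, and blind scoring keeps the threshold comparable between conditions.

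You can summarise this as concentration-dependent DNA compaction by MukB that does not require ATP under your assay conditions.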